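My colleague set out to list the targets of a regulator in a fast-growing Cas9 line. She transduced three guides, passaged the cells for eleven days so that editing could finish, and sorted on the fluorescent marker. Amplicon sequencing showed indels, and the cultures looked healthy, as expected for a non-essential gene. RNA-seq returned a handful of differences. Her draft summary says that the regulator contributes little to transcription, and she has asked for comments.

**Review.** The conclusion is premature because the only harvest was late. While editing accumulates, cells with intact or in-frame alleles may gain ground, and null cells may compensate. A substantial signature at days 3–5 can thus be undetectable a few days afterwards. Fluorescence, indels and healthy growth are all compatible with that course of events.

The summary should read, "Few changes were detected on day 11, and an earlier response may have been missed."

She should then repeat the transduction and harvest on days 3, 4 and 5 with time-matched controls, giving day 4 priority. Had the gene been essential, day 2 would be the starting point. Mixed pools mute fold changes, so she should use FDR below 0.1 and absolute log2 fold change above 0.2, and require agreement among guides.

This behaviour is not established for all lines, and findings conflict. Carrying the same cultures to day 11, with frameshift and protein measurements throughout, would test it in hers. If early samples are also quiet despite protein loss, her interpretation becomes much stronger.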